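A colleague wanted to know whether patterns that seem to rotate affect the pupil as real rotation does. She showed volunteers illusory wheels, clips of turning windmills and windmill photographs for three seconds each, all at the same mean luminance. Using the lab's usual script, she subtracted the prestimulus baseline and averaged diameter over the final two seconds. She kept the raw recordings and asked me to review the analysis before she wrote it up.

Such traces begin with a shared onset response, but can separate by category after only 350-500 ms. Illusions may cause a brief constriction that starts recovering at around one second. Her script skips that dip, so recovery could pass for simple dilation.

My main request was to average baseline-corrected diameter over all three seconds in every condition. The short shared portion barely dilutes the differences. She should also fit diameter = a + b × time over roughly 400-650 ms and compare b within participants, since a negative slope exposes constriction even when the mean is near zero. These timings rest on limited evidence, so she should check them in pilot traces. Her report should show the full curves and say whether omitting the first second changes the conclusion.

A dip might partly reflect perceived rotation, but contrast could also explain it. I suggested adding wheels that look stationary, matched in luminance, colour, shapes, contrast and spatial frequency. Motion ratings collected afterwards would let her compare people who did and did not see the same wheel turn, provided their gaze was similarly steady.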